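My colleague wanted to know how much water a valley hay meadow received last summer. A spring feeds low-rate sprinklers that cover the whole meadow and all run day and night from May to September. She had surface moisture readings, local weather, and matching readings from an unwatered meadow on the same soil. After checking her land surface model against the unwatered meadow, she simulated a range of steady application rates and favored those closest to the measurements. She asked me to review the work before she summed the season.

Her approach is appropriate. Steady rates cause trouble when the real water arrives in bursts, such as a few hours each morning. A model can hold more moisture under bursts than under an equal continuous supply, and a gap of just 0.01 cm³/cm³ can change inferred irrigation by a fifth or more. Totals can then be inflated by around half despite excellent correlation. These sprinklers never stop, however, so her simulations already have the right timing and need no schedule correction.

She should finish as planned. Within each window of 16–24 days, she can score about 100 steady rates with exp(−Σ(observed − simulated)²/(2σ²)), taking σ as the standard deviation of measurement error. The normalized scores give a weighted mean water input, and removing rainfall leaves irrigation. She then resamples the states, moves to the next window, and adds up the results.

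Findings on timing differ among labs, and accuracy depends on the model and soil. She should therefore make the routine check of recovering a known, steady, simulated input and inspecting its seasonal bias. If that passes, she can report her total.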